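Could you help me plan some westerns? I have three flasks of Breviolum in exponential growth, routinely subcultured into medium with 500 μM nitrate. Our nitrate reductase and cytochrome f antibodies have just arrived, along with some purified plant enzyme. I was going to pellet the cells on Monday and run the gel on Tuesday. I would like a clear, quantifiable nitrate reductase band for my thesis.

Starve the cells of nitrogen first, then give nitrate back in the light and harvest within hours. Nitrate reductase (NR) accumulates strongly on resupply, whereas steadily fed cells often give faint or absent bands. Monday's pellets could look blank even with a perfect blot and ongoing nitrate assimilation.

1. Save a replete sample from each flask, then move all three cultures into nitrogen-free medium for four days.
2. Collect a depleted baseline. Split each culture among 500 μM nitrate, 500 μM ammonium and nitrogen-free medium. Keep ammonium out of the nitrate flasks, since an equal mixture can erase most of the induction.
3. Provide about 150 μmol photons per square metre per second, because darkness weakens the response.
4. Harvest after three and six hours. Process promptly, as the band can disappear within hours of nitrate removal.
5. Blot the samples beside purified plant NR, and include an induced extract on every subsequent gel.
6. Subtract background, then divide the NR signal near 110 kDa by the cytochrome f signal near 32 kDa. Verify the band's identity by peptide competition or mass spectrometry.

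Read your controls before your samples. If purified NR is blank, troubleshoot the blot. If it appears but the induced cells show nothing, examine induction, extraction and antibody recognition. When both positives and cytochrome f work, an empty replete lane probably means low abundance. A small enzyme pool may be enough for steady growth, though that explanation is untested.

These timings rest on few strains, so pilot the starvation period and harvest times in yours, looking for a low baseline and a repeatable rise. Do not check induction by transcript levels, which often stay flat while the protein changes. Finally, antibodies also detect inactive enzyme, so any thesis claim about assimilation will need activity or isotope measurements.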